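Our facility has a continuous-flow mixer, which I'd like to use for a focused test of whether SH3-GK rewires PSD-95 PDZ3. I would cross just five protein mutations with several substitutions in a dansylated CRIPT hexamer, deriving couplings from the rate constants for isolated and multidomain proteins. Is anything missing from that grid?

Add peptide length to it. More substitutions in the hexamer won't reveal length dependence, and neither will a different mixer. For norvaline at P-3, the hexamer gives largely opposite couplings between your constructs, while the native fifteen-residue tail gives weaker, more similar ones. The cause could be the additional residues or the displaced dye. Your other substitutions need checking for the same effect.

Choose substitutions measurable at both lengths, and run matching cycles on both proteins. Compare constructs within each length, with propagated errors, and reserve claims of rewiring for differences shared by both tested ligands.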